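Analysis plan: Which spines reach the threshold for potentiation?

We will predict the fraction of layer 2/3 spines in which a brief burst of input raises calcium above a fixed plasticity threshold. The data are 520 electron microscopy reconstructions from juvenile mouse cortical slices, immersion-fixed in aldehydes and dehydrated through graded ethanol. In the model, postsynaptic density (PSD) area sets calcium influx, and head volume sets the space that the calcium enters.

The customary approach is to use traced dimensions directly, but this could push too many spines over threshold. Our processing can remove nearly half of a head's volume without reducing its PSD, so a normal influx would enter an undersized compartment. Uniform enlargement would also mislead, because it would raise PSD area, and hence influx, by about half.

We will therefore treat the structures independently. Initial runs will scale head diameters by 1.22 and head volumes by 1.81, with PSD areas retained as measured. The head factor will not be applied to necks.

Support for these values is limited and differs among labs, so we will check them locally. Tissue from additional mice will be shared between our protocol and high-pressure freezing, with around 300 profiles measured per condition. We will fit the head area multiplier k by minimizing χ², confirm overlap across the distributions, and adopt k^(3/2) for volume. PSD lengths will be assessed separately.

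The fraction above threshold will be reported for both corrected and uncorrected geometry, and any conclusion that differs will be flagged.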